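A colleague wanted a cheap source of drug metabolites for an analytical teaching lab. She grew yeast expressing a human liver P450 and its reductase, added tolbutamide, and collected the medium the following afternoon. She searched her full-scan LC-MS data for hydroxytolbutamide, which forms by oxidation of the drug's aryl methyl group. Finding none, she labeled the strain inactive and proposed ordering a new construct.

That label is premature. Hydroxytolbutamide is a primary alcohol, and a day-long culture may oxidize it to the acid. Reductases can return the intermediate aldehyde to the alcohol, but the acid is effectively a dead end. Either product could dominate with this drug, so she should search at +15.995, +13.979 and +29.974 Da from the parent for alcohol, aldehyde and acid. Any acid must exceed empty-vector background and be confirmed by fragmentation or a standard. If all three are missing, she should assay microsomes, which can reveal activity that intact cells miss.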